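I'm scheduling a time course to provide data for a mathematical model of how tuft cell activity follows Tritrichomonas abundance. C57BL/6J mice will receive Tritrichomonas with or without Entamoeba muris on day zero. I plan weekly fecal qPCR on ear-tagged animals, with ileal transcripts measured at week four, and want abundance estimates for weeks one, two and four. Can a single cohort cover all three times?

A single cohort works only if what you can collect repeatedly from outside reflects the population within. Emission can stay flat while its source diminishes, and sampling more often merely makes the flat line more convincing.

Your model would treat shedding as abundance. Given similar inputs and weaker tuft activity in co-infected mice, it would have to assign the difference to suppression or reduced metabolite production per protist.

By four weeks, this co-infection can reduce cecal Tritrichomonas without reducing fecal copies, possibly because protists living in mucus are under-sampled. Cecal burden is the measure that tracks ileal transcripts. Whether the two samples diverge earlier is something you will have to check.

Budget three terminal cohorts, one per time point, each with uninfected and singly infected controls. From every mouse, collect distal ileum, feces and about 150 mg of cecal contents. Don't replace the cecal assay with ileal qPCR, which often fails, or succinate, which can stay high as responses weaken. Use cecal copies as the abundance variable, and add a suppression term only if the groups still differ at comparable burdens.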